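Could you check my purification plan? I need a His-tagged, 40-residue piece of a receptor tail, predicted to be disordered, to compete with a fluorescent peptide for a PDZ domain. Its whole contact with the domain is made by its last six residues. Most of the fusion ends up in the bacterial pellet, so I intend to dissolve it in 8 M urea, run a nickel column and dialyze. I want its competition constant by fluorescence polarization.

Go ahead with urea. It becomes a risk when an apparently disordered fragment grips its partner through two separated motifs. Local structure may position those motifs to bind together, and dialysis may not bring that structure back. Your tail makes its entire contact through one six-residue motif, so there is no arrangement between motifs to lose, and a native comparison batch is unnecessary.

Dissolve the pellet in freshly made urea buffer without heating, to limit carbamylation. Clarify the extract, purify it on nickel resin, and dialyze into assay buffer using a membrane that will retain so small a protein. Spin out any precipitate and measure the concentration. Check the intact mass, since trimming the end would remove your binding site.

Measure the probe's Kd with your current batch of PDZ domain. Then hold probe and domain constant, titrate the tail, and fit a competitive binding model that accounts for depletion of the free species. You can report the resulting constant as the tail's affinity for that pocket.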